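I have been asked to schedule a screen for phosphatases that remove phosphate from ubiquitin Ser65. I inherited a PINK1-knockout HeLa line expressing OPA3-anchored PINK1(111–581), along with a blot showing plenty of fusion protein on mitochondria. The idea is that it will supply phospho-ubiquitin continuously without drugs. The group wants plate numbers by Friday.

Before counting plates, I need to know whether there is any phospho-ubiquitin to remove. My blot only establishes abundance. An anchored fusion can accumulate without detectably phosphorylating ubiquitin or Parkin, even after depolarization, probably because it bypasses the TOM import complex. Reports of Parkin recruitment do not reassure me, since high expression or feedback could amplify very weak activity.

I would rather budget for depolarized wild type, or an HSP60 presequence joined to 111–581. Both engage TOM and keep the helix beginning at Ile111 that packs against the C-terminal extension.

I will first compare those two, the inherited fusion and kinase-inactive D384A at controlled expression, using vehicle or 10 µM CCCP for three hours. OPA1 cleavage will confirm depolarization. I will measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately, normalizing to a mitochondrial loading control and then to depolarized wild type.

The anchoring evidence is thin and other labs' results are mixed, so my pilot decides. If the fusion gives a signal, I will titrate its expression before committing plates.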